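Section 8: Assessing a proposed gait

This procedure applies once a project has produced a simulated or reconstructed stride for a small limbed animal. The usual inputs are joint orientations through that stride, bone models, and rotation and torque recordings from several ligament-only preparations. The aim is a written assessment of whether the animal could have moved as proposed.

1. Seek recordings of living bone poses first, preferably biplanar X-ray video, and compare the whole cycle. For extinct species, use the poses a living analogue adopts. This evidence carries most weight because real movement can cross cadaver boundaries, even those obtained with matching axes, combined rotations and torque monitoring. It may also couple rotations differently.

2. Record limits specimen by specimen, together with the two accompanying angles. Compare both endpoints and excursions, since ranges of identical width may be displaced from one another.

3. Audit coverage, stopping torque and mounting around any contested pose. Cautious loading or immobilising normally mobile bones may shrink the recorded range. Where material permits, repeat at higher torque and omit trials showing loosening or rupture, which no longer represent an intact joint.

4. Quantify the gap as θ = arccos((trace(AᵀB) − 1)/2). Here A is the proposed rotation matrix and B is its closest measured neighbour. Differences in Euler angles distort this distance.

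5. Set aside each specimen in turn, calculate its excess over the remainder, and compare θ with those values. Small samples miss extremes: another individual surpasses the largest of n with probability 1/(n + 1). Undersampling common to every preparation stays invisible here.

6. Repeat simulations under the measured constraints and under broader ones, stating how much was added. Readers need to know whether the conclusion depends on an uncertain boundary.

7. Reserve rejection for bone interpenetration, disarticulation or departures well outside plausible variation. At the salamander hip, routine walking can exceed cadaver values by approximately 20°, and variation among cadavers can reach approximately 40°. The evidence is limited, so use steps 1 and 5 to judge your own species.

8. Where θ is comparable to specimen variation, state its value, explain that living joints can exceed such measurements, and leave the gait open pending live data. Failure to exclude a gait does not show that it is used.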